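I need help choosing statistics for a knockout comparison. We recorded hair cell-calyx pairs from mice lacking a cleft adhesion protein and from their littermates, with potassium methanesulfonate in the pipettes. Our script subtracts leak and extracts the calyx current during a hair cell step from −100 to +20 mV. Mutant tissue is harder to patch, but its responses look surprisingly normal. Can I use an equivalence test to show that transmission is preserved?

Verify the hair cell recording in every block before running any test. When that seal fails, depolarizing commands push K+ from the pipette onto the calyx, creating fast and slow currents without an intact hair cell. If mutant seals fail more often, this could disguise a real deficit. Work blind to genotype, and trust the first three checks most.

1. Reload the presynaptic traces without your script's leak subtraction. Divide holding voltage by holding current. At −100 mV, −10 nA means 10 MΩ, essentially an open pipette. You want more than roughly 100 MΩ.

2. Find membrane capacity transients in ±10 mV steps around −100 mV. A failed electrode responds as quickly as the filter permits. Slow growth during large steps does not prove a cell is present.

3. Plot offset-corrected current against voltage. Require nonlinear activation with tails, and reject a straight line through the origin. Size misleads, since real conductance can reach 80 nS against about 100 nS after failure.

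4. Measure the calyx jumps at both ends of the step. Symmetry suggests artifact. True responses build, drop sharply, then decay in several phases.

5. Fit the calyx's slow relaxation to its own +10 mV step. Agreement with the evoked time constant within about 10% adds suspicion.

Remove failed blocks and those lacking presynaptic records, and report exclusions by genotype. These thresholds rest on limited recordings, so compare early and late sweeps for partial failures.

In retained pairs, test for accumulation using end-of-step (ss) and immediate tail values, with voltages corrected for series resistance: G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Erev should depolarize with increasing outward current. In separate pairs, 15 mM 4-aminopyridine plus 30 mM TEA inside the hair cell should nearly eliminate both cells' evoked currents. Calyx action currents mirrored instantly in the hair cell support fast coupling.

Then run your equivalence test with a prespecified margin, accounting for pairs from the same animal.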